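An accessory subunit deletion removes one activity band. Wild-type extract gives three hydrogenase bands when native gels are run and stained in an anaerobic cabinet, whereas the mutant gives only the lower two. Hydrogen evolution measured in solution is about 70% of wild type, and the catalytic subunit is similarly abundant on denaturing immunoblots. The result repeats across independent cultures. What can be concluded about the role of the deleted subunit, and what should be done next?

The subunit is needed for the upper activity band under these conditions, but not for most hydrogen evolution or for accumulation of the catalytic subunit. My best bet is that it forms or stabilizes a larger complex whose catalytic core remains active without it. However, the complex could still assemble and simply fail to reduce the dye, or need more hydrogen than the cabinet's few percent. The 30% loss need not represent that band's contribution, since gels usually measure hydrogen oxidation and other isoenzymes may compensate.

Next, immunoblot a native gel for the catalytic subunit, staining duplicate wild-type and mutant lanes for activity under both cabinet gas and 100% hydrogen (in a sealed vessel flushed at a vented station). If the band returns under pure hydrogen, an active complex can form without the subunit. On the blot, loss of the upper signal, with more signal lower down, indicates failed assembly or dissociation. A persisting upper signal, perhaps slightly shifted, that still will not stain points to defective electron transfer or maturation. Mass spectrometry of matched slices can substitute for the blot and show whether the accessory subunit migrates in the wild-type band.

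In parallel, complement the deletion at near-native expression. Restoring both the band and full activity would exclude polarity and secondary mutations.

If the complex is missing, use anaerobic size exclusion chromatography to check whether it merely falls apart during electrophoresis. If it persists, compare hydrogen uptake in solution with the staining dye and the physiological partner, since viologens can bypass subunits that are essential in the cell.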